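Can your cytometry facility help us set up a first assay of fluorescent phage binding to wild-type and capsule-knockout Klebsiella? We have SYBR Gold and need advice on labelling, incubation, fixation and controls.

Yes, this suits flow cytometry, and we suggest a small pilot. Please send us the strains' containment level and resistance profiles before booking.

Start with about 10^10 PFU/ml of DNase-treated, purified phage. Stain overnight at 4 °C in the dark with 1 to 2.5× SYBR Gold, wash four times with SM buffer in a 100 kDa centrifugal filter, and retitre. Process phage-free buffer identically. This dye blank is your most important control, because leftover dye stains bacteria brightly.

Mix washed log-phase cells at 10^7 per ml with 10 or 100 phage per cell, in buffer with 5 mM each of magnesium and calcium. Sample at 2, 5 and 15 minutes on ice, which slows DNA injection and capsule digestion. If binding is weak, try five minutes at 37 °C. Wash once, taking care with the loose wild-type pellet.

Fix in 2% methanol-free formaldehyde for 20 minutes, having confirmed that this kills your strains, then wash and run the same day. Dye can leak after fixation, so compare with unfixed cells if containment permits. We would use 488 nm excitation, a 530/30 filter and a side-scatter trigger.

Bring unstained and dye-blank samples of both strains, ideally with a complemented knockout and a non-host. Compare median fluorescence across three independent cultures, and confirm the result by titrating unbound phage, following the knockout for an hour to catch slow binding. If it binds, leftover capsule polymer may be responsible, though this varies between strains. Check an extract on an Alcian blue gel and test a different capsule knockout before calling the binding capsule-independent.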